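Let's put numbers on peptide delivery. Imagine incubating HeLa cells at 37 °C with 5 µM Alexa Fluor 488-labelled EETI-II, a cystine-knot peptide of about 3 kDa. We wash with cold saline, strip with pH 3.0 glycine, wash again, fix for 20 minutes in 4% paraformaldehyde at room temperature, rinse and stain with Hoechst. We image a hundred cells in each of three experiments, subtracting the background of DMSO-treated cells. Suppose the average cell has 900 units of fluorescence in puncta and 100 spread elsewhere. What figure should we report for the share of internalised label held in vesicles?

The arithmetic gives me 900 out of 1,000 units, so what I need to decide is whether those units fairly represent the label inside the living cell.

My first concern is fixation. A 3 kDa peptide has few amines to crosslink, especially after labelling, and paraformaldehyde can make membranes somewhat leaky. Could label have moved? The familiar redistribution artefact involves strongly cationic peptides that coat the cell surface and then flood inward, often collecting in the nucleus. EETI-II is not that kind of peptide, the acid strip removes most surface material, and there is no detergent or alcohol step. I also see no good route for fixation to load cytosolic peptide into vesicles. Leakage out of vesicles would add diffuse signal, but even if it accounted for all 100 units, the true share would only rise from 90% towards 100%.

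What about cytosolic peptide escaping during the rinses? That would inflate the vesicular share. For the true value to be 80%, the cell would have needed 225 diffuse units and lost more than half of them, with no vesicular loss. For it to be 50%, nearly nine-tenths of a large cytosolic pool would have had to vanish. Some loss is possible, but I have little reason to expect a large pool, since a peptide carrying a charged dye crosses membranes poorly. A live-cell comparison would matter mainly if I wanted to quantify endosomal escape.

I also wonder whether the compartments differ in brightness. Alexa Fluor 488 is insensitive to pH across the endosomal range, and fixation collapses those gradients anyway, so I expect little bias there.

I would report that about 90% of the internalised label is in vesicles, measured as punctate fluorescence in fixed, acid-washed cells. I would call the remaining 10% diffuse signal, since it may include unresolved vesicles and out-of-focus light.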